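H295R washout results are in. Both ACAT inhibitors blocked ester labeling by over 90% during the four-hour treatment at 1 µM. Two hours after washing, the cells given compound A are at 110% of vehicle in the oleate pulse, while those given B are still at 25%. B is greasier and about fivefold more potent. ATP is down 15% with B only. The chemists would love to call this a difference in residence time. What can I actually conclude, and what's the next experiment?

You can conclude that A's inhibition at least partly reverses within two hours and B's persists in cells, but you can't yet attribute that to residence time. My bet is that greasy B lingers in membranes, droplets or plastic and keeps rebinding. At 1 µM it also started five times further above its IC50, so a little carryover could explain everything.

Next, treat at ten times each compound's cellular IC50 and pulse at 0, 1, 2, 4 and 8 hours after washing. Compare your usual washes with three five-minute washes in 1% fatty-acid-free BSA, keeping BSA in the recovery medium and matching the vehicle wells. Faster recovery with BSA points to retention. Also transfer recovery medium to untreated cells, where inhibition would reveal carryover, although a negative result won't exclude drug held inside cells.

Cholesterol accumulates around blocked ACAT and inflates the pulse after washout, so A's 110% needn't mean full recovery. To measure enzyme recovery, lyse parallel wells in CHAPS and assay them in mixed micelles with excess cholesterol. Include unwashed cells for each compound to check that inhibition survives the detergent and dilution.

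The ATP drop is probably too small to explain 75% inhibition, but ACAT inhibitors can injure adrenocortical cells, so track ATP and triglyceride labeling.

If B still persists, preincubate microsomes at ten times the microsomal IC50, dilute a hundredfold, and follow activity against a control given the final concentration throughout. Slow recovery there, unaffected by extra inactive membrane as a drug sink, would give the chemists a reasonable case.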